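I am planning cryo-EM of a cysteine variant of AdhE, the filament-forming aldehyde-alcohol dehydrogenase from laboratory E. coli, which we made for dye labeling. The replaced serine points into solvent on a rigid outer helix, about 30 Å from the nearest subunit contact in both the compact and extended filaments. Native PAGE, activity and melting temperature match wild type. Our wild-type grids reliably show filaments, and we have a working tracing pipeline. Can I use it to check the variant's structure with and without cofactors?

Yes, start with your existing pipeline. Planning around free building blocks is warranted when a substitution alters a filament contact, including a residue that supports the contacting backbone or reorients during assembly, and especially when thermal stability falls. In those cases, normal gels and activity can conceal a loss of filaments. Your serine faces solvent on a rigid helix far from every contact, so that reason is absent. The unchanged melting temperature is consistent with this.

1. Prepare the variant at the concentration and in the buffer that work for wild type. Keep the new cysteine reduced so that it does not form disulfides between molecules.

2. Check that the sample stays soluble with the cofactors, then freeze each condition with your usual blotting settings.

3. Look over the screening micrographs as you would for any sample. Choose areas with thin ice and well-separated filaments. This also confirms assembly directly, which a residue's position alone cannot guarantee.

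4. Collect the movies, correct beam-induced motion and estimate the contrast transfer function.

5. Trace filaments and extract segments with the wild-type diameter, spacing and box size. Run reference-free classification to remove poor segments, and separate compact from extended forms if both occur.

6. Refine each form against a low-pass-filtered reference. Start from the corresponding wild-type rise and twist, and let both values refine. Keep segments from the same filament in the same half-set, so that overlap does not inflate the resolution estimate.

7. Fit your wild-type model and inspect the helix carrying the cysteine, comparing maps from the same cofactor condition and filament form.

Nothing you describe calls for a separate search for free subunits or further assembly measurements before the session.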